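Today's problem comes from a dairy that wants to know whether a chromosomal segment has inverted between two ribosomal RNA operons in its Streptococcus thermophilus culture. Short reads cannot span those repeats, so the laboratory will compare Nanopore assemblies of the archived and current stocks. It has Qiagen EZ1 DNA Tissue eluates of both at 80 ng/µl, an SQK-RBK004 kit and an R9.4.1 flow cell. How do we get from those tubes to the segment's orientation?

Orientation requires reads that cross the repeats, so your answer depends on a productive library. The requested 400 ng would bring in 5 µl of EZ1 buffer, and anything over 2 µl reportedly hinders the preparation, perhaps owing to sodium azide. So stop at 2 µl and top up to 7.5 µl with water. Simple dilution leaves 160 ng, above the roughly 125 ng that can yield a closed chromosome. Then assemble and compare the junctions. Support for the cutoff is slim, so if in doubt, barcode larger volumes and bead-cleaned DNA too.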